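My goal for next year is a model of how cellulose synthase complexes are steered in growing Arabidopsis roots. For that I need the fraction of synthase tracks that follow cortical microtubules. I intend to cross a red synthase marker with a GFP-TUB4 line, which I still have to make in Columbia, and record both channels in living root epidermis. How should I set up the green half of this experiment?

The fraction means nothing unless my green channel shows the root microtubules. Ordinary GFP-TUB4 under its own promoter would look convincing in shoots yet remain cytosolic in roots, so guided tracks could appear unguided. Changing Thr166 to alanine gives strong root labelling.

I'll therefore make N-terminally tagged TUB4 T166A, driven by the TUB4 promoter, and screen in root epidermis. I'll check elongation and twisting against untransformed plants, and microtubule dynamics against a separate marker. Only a line with clear filaments and normal behaviour goes into the cross.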